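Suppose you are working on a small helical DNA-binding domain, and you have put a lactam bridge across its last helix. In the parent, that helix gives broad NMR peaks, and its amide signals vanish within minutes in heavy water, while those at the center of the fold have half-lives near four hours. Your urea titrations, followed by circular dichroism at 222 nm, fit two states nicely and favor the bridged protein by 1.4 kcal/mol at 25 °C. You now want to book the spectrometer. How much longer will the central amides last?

Most of you would calculate exp(ΔΔG/RT), get about tenfold, and spread your spectra over several days. But ellipticity counts every helix, while the slowest amides report only on the last structure to open. Your bridge holds down a helix that was already fraying. Its melting can blend with the core's into one smooth curve, and the fit then credits the whole protein with a local gain.

So take tenfold as a likely ceiling, and expect a ratio near one. Give both proteins the same schedule, dense from one to twelve hours, with a few late spectra as insurance. Aim for rates good to 5%. Catch the amides around the bridge with early one-dimensional spectra, because larger changes may appear there.

For each amide, divide the intrinsic rate by the observed rate to get its protection factor, PF. Provided refolding far outpaces chemical exchange, the global gain is RT ln(PF_variant/PF_parent), using only the most protected amides. The evidence behind this expectation is thin, so let those amides settle it for your protein.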